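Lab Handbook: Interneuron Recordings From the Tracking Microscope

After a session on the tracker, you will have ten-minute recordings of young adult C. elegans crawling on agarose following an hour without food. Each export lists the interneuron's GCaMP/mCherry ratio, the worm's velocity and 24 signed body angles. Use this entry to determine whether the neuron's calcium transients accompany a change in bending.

1. Compute principal components from pooled wild-type runs and turns, so all recordings share one reference.
2. Rebuild each posture from the first two components to isolate undulation. Subtract this from the original to isolate turning.
3. Sum absolute angles within each mode. The modes often change oppositely, which totals, signed averages and phase tests can all miss.
4. Keep forward frames, because reversals and pauses can bring their own signals.
5. Average each amplitude around calcium peaks, since whole-recording correlations can hide brief effects.
6. Check against time-shifted traces across worms, because the neural precedent is just one cell.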